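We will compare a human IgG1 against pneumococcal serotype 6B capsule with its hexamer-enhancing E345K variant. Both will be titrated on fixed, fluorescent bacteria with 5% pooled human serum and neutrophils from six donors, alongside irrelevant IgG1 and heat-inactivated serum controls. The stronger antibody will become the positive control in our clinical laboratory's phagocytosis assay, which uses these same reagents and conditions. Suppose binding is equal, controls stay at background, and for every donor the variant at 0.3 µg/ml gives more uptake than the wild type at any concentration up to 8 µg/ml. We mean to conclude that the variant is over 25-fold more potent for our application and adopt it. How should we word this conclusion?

Dividing 8 by 0.3 gives about 27, so the arithmetic supports the claim. What I need to settle is whether anything besides the mutation could produce that gap, or whether both antibodies are being judged in a setting that misleads.

They meet the same bacteria, serum and donor cells, and equal binding argues against a large concentration error or a wild type that has lost its antigen recognition. Pooled serum can contain its own anticapsular antibodies, but the irrelevant IgG1 control stays at background, so those aren't driving uptake alone. The heat-inactivated controls also stay at background, which fits enhanced complement recruitment and argues against simple clumping by the variant. The advantage holds in all six donors, so one unusual Fc receptor genotype is unlikely to explain it.

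Both antibodies do share artificial conditions. Fixation could alter the bacterial surface, 5% serum could favour an antibody that recruits complement efficiently, and fluorescence may include some attached bacteria. These would matter if I were claiming better killing of live pneumococci or protection in patients. But the job is to give a dependable positive signal in an assay with these very reagents and conditions, so the comparison tests exactly the intended use.

I also wonder about the word potent, since the wild type may plateau below the variant. In that case there is no parallel shift between the curves, and the number isn't a ratio of half-maximal concentrations. Stating the concentrations compared makes the meaning clear, and the result already supports that lower bound.

I would confidently adopt the variant and write: “Under our phagocytosis assay conditions, the E345K variant was over 25-fold more potent than wild-type IgG1, in that 0.3 µg/ml gave greater uptake than any wild-type concentration tested up to 8 µg/ml, in all six donors. It is adopted as the assay's positive control.”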